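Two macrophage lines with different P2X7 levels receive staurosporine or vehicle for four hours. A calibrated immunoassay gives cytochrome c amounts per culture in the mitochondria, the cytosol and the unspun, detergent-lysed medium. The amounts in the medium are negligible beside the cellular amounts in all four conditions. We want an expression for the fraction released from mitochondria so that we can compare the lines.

The usual estimate is R = C/(C + M), with C cytosolic and M mitochondrial, and its flaw is that it ignores protein outside the cells. This matters when cells export cytochrome c in vesicles, as amyloid-treated microglia appear to do under P2X7 control.

To see the size of the error, let E be the extracellular amount. Protein leaving mitochondria enters C and may then pass into E. If the total T = M + C + E is conserved, the released fraction is:

F = (C + E)/T.

Write the extracellular share as e = E/T. The cells hold the remaining 1 − e, so C/T = R(1 − e). Substitution gives:

F = R + e(1 − R).

Thus R understates release by at most e, and unequal export can reorder two lines.

Here the medium was unspun and lysed, so its measurement included any vesicle cargo. Since e is negligible in every condition, F reduces to R. Calculate C/(C + M), subtract each line's vehicle value, and compare those increases across independent experiments.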